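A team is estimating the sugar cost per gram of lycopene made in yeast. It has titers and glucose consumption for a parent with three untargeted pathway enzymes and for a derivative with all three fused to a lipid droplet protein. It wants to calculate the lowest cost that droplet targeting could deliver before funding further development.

Each titer reflects enzymes sharing a finite surface. If enzyme i has nᵢ anchored copies occupying area aᵢ each, then Σnᵢaᵢ ≤ A, the available area. Near saturation, adding one enzyme displaces another. If output follows the displaced enzyme, titer falls, so the triple cannot establish the lowest cost.

Therefore, measure single anchors first, beginning with the enzyme having the oiliest substrate, here phytoene desaturase, in both orientations. Combine only helpful fusions. Competition is inferred and losses are not universal, so test combinations against the best single. Calculate cost from the winner's glucose use per gram.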